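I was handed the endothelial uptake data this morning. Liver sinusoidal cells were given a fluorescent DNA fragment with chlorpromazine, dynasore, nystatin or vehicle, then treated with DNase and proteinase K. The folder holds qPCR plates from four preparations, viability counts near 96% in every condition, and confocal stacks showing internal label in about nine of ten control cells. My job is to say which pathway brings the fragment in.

Can I read the qPCR ratios directly? They become misleading when only a tiny minority of cells takes up DNA, because a drug that makes a few of the others leaky can add more signal than it blocks. Here nine in ten cells already internalize the fragment. At comparable DNA per cell, even a few percent of newly leaky cells would shift the ratio by only a few hundredths, and viability matches the vehicle anyway. The ordinary analysis is appropriate.

I will normalize fragment copies to the genomic reference and divide each treatment by the vehicle from the same preparation. Then I will summarize the log ratios with confidence intervals, using preparations as the replicates and averaging technical wells first.

If chlorpromazine and dynasore both reproducibly lower internalized DNA while nystatin does little, I will report support for clathrin-mediated entry. If nystatin lowers it, I will suggest a cholesterol-dependent contribution, to be confirmed with a second inhibitor, since none of these drugs is perfectly specific. I can start on the plates now.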